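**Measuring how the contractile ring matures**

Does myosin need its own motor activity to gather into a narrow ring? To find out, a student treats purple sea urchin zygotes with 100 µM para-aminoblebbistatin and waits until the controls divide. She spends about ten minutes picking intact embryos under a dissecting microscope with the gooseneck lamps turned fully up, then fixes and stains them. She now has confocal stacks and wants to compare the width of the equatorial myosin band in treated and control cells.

Band width answers this question only if myosin stayed inhibited until fixation, and the sorting step puts that in doubt. Although para-aminoblebbistatin is described as photostable, 5–7 minutes of intense white fiber-optic light can release the block without washout. Constriction begins promptly, so a narrow ring on these slides may have formed during sorting. Measuring it could wrongly suggest that rings tighten without motor activity.

Prepare new samples before making the comparison.

1. Add the drug about an hour before first cleavage and cover the culture with foil.
2. Judge timing from solvent-treated siblings in another dish.
3. Fix unexposed embryos under dim light, and select intact ones afterward.
4. Give a spare treated aliquot the original lamp exposure before fixing it, matching its temperature to the dark culture.

Use the dark samples for the width comparison. Expect broad bands of myosin clusters in arrested cells and concentrated myosin in released furrows. The light threshold is unknown, so the spare aliquot checks whether the original handling was enough to restart constriction.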